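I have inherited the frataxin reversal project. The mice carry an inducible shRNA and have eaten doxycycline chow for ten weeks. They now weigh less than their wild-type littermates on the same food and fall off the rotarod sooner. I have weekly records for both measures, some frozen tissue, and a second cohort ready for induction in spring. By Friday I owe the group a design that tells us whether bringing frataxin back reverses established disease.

The natural first move is to stop the chow and compare recovery between genotypes. But that changes two things, because doxycycline also inhibits mitochondrial translation. Frataxin-poor mice might be hurt by a dose their littermates shrug off. I would then get a genotype × withdrawal interaction even if frataxin never came back, and a scrambled hairpin control would not expose the mistake.

So I need to return frataxin while the drug stays constant.

1. I will recode the cDNA so the shRNA cannot recognize it, and choose an AAV that reaches the affected neurons.
2. I will pilot several doses, aiming for nearly normal levels. An intravenous dose sufficient for the brain can push the heart to many times normal and kill the animal, so I must assay both.
3. Once the spring cohort is impaired, I will randomize it, balanced on rotarod performance, to frataxin vector or empty vector, with identical doxycycline. My conclusion will rest on this comparison.
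4. Alongside, I will run a withdrawal arm, medicated mice without knockdown, uninduced transgenics, and healthy mice given vector to reveal toxicity.
5. I will track weight and rotarod for about twelve weeks. At baseline, early recovery and the end, I will collect nervous tissue, heart and muscle for frataxin, with a downstream marker and neuron counts.

If the vector helps on medicated chow, I can argue for protein rescue. If only withdrawal helps, especially ahead of any frataxin rise, I will suspect a drug contribution. Before calling the vector ineffective, I must exclude poor delivery, overexpression toxicity and neurons already lost. A small frataxin gain after withdrawal might also be enough to help.

The drug sensitivity is inferred from little evidence, and labs disagree. I will check it by feeding doxycycline to mice whose frataxin deficiency does not depend on induction.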